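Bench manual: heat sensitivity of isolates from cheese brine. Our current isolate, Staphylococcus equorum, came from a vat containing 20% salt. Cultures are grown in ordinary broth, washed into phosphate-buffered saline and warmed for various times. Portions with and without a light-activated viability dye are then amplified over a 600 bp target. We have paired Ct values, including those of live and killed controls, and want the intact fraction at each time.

1. Check what surrounds the cells during staining. Concentrated salt weakens propidium monoazide, and Halobacterium's S-layer apparently impedes it, so that organism needs EDTA in reduced-salt sucrose buffer. These are staphylococci in physiological saline, whatever their origin.
2. Keep the standard preparation, because neither obstacle applies and the target is already long.
3. Subtract the undyed Ct from the dyed Ct to obtain ΔCt. As always, verify that killed controls shift strongly and live controls hardly move.
4. Report the intact fraction as 2^−(ΔCt − live ΔCt), since each extra cycle represents a halving of template.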